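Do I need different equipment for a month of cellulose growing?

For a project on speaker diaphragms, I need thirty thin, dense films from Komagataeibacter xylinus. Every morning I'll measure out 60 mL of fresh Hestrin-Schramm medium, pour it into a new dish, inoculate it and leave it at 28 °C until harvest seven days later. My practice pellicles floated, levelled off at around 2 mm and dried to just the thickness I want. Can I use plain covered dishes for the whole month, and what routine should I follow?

The natural first move is to repeat what worked in your practice dishes, and you should do exactly that.

Extra equipment matters when someone keeps adding medium over the same pellicle to make it thick. As that pellicle gains weight, even a daily millimetre can put it underwater, and fresh sheets form above without joining it. The remedy there is to let the first pellicle grow into stainless mesh with holes about 1 mm wide, fixed at the original liquid level. Your daily portion goes into a new dish, so no growing film ever has medium poured on it. Plain dishes are fine.

Here is the routine.

1. Use sterile dishes of the same size as your practice ones. That keeps the depth of your 60 mL, and the nutrient supply per unit area, consistent.

2. Inoculate each with the same amount of starter of similar age, and write the date on it. Otherwise, an ageing starter could make the late films differ from the early ones.

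3. Cover the dish loosely enough to admit air and put it on a level shelf at 28 °C. Arrange the dishes so you can reach the oldest without bumping the rest.

4. Leave it for seven days. Growth normally tails off around then, and you already have the thickness you need.

5. Lift out the pellicle and measure its wet thickness at a few points.

6. Wash out the cells and medium by the procedure you used before, finishing with thorough water rinses.

7. Dry every film flat under the same conditions, then record its mass and thickness and reject any with holes or tears. Start a few spare dishes to cover those losses.

Unfed culture also suits your purpose because it dries to a denser material than cellulose grown thick by feeding on mesh.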